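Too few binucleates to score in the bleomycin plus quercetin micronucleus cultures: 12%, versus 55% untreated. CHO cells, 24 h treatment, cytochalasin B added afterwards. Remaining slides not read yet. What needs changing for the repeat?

Most likely the treatment is arresting the cells, so lower the doses. Bleomycin causes G2 arrest, and quercetin can add to it. Your figures suggest nearly 80% cytostasis, above the recommended 55 to 60% ceiling.

First read the remaining slides for proliferation index, 500 cells each, especially any single-agent controls. These will show which compound to reduce, or whether only the combination is toxic.

For the repeat, try a half, a quarter and an eighth of the bleomycin dose, with and without 5 to 10 µM quercetin. Wash well, then give 3 µg/mL cytochalasin B for about 24 hours, with a later harvest to catch delayed cells. If binucleates remain scarce, shorten bleomycin exposure to three hours. Your untreated 55% shows the cytochalasin is working.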